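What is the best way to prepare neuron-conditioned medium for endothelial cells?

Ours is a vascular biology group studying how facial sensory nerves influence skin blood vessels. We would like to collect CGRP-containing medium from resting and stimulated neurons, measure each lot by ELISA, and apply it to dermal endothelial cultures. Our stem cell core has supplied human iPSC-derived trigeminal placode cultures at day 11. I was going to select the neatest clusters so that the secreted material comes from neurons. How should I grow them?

Selecting clusters is the standard route to a clean neuronal preparation, but here it would cost you the peptide you want to collect. The flat cells between the placodes apparently tell the developing neurons to remain peptidergic. Nobody has identified that signal, so there is no known supplement to replace it, and isolated clusters end up making very little CGRP.

Grow both populations together instead:

1. When the cultures are about 15 days old, harvest every cell with Accutase. Monitor the digestion microscopically and triturate lightly until the cells are single.
2. Transfer them to medium made with N2, vitamin A-free B27, 0.2 mM ascorbic acid, 20 ng/mL BDNF and 2 µM forskolin.
3. Plate the unsorted mixture on Matrigel at 200,000 cells/cm². A 9.6 cm² well therefore takes 1.92 million cells.
4. Begin collections no sooner than day 55 of differentiation, and leave out antimitotics unless you have shown them to be harmless.

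This recipe has not been widely reproduced, so qualify your cultures before banking medium. Mature neurons, identified with a neuronal marker, should nearly all stain for CGRP, and 10 µM capsaicin should activate about one in two. Divide the ELISA reading after 24 hours of inflammatory soup by the vehicle reading, expecting a value of around three to five. Use 80 mM KCl for four hours as your reference stimulus. Sumatriptan at 10 µM, started an hour early and continued throughout, should blunt the evoked rise. Because forskolin also triggers secretion, resting and stimulated wells need the same amount.

Your application needs some extra controls. The medium will contain products of the flat cells, along with forskolin and any soup, all of which may affect endothelium directly. Include matching medium incubated without cells, and use a CGRP receptor antagonist to establish which endothelial effects depend on CGRP.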